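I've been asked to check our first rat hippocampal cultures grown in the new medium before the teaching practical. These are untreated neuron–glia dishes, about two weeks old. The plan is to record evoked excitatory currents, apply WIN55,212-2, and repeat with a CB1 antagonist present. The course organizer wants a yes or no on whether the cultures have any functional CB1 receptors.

Do I need more than one agonist? I would if I meant to claim that CB1 function was fully preserved after a treatment. At excitatory synapses in this kind of culture, one or more forms of HIV Tat leave the WIN55,212-2 (WIN) curve normal while 2-AG and THC responses weaken. Different labs get different results there, so for that claim I'd compare both agonists in treated and control dishes myself.

But these dishes are untreated, and the organizer only wants to know whether any working receptors are present. Inhibition by WIN that a CB1 antagonist prevents answers exactly that. A partial deficit wouldn't change a yes into a no.

I'll record a stable baseline at 0.1 Hz, apply 100 nM WIN, and measure the fall in current once it levels off. In sister dishes I'll apply the antagonist first and then WIN. A few vehicle recordings will show how much the currents run down by themselves.

If WIN inhibits and the antagonist blocks it, I'll tell the organizer yes and release the cultures for the practical.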